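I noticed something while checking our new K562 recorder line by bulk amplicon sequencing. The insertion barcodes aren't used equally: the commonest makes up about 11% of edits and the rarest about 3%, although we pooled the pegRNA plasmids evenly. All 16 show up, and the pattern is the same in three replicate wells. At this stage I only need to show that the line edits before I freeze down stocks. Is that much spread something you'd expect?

Yes, that spread is normal, and you can go ahead and freeze your stocks. Perfectly even use of 16 barcodes would give 6.25% each, so yours run from about half to a little under twice that. Prime editing efficiency depends on the inserted sequence, and small differences in plasmid quantification or integrated pegRNA copy number add to it. Seeing all 16 in the same pattern across three wells points to a stable property of the line and pool.

The imbalance costs you very little recording capacity. It becomes a concern when one or two barcodes account for most edits, because unrelated cells then often acquire the same mark by chance. At 11% you are far from that, so I wouldn't rebalance the pool.

A few things are worth doing as you freeze:

- Record the overall percentage of edited reads, ideally beside an unedited control, since that is the number that shows the line edits.
- Save the barcode frequencies, which you can use later in tree building to give matches on rare insertions more weight.
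- Bank early passages, uninduced if the system is inducible, because ongoing editing uses up the recording sites. Keep a cell pellet from the same day as your baseline.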